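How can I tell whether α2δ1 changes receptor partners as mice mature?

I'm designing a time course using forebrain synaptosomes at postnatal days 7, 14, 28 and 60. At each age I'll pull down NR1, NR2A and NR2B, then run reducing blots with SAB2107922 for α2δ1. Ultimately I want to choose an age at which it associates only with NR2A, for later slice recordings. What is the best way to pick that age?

Most people would divide each α2δ1 band by its bait and pick the age when the other lanes go blank. That treats a blank as absence. Your antibody binds residues 527–576, and in mouse periaqueductal gray it largely misses α2δ1 with NR1 and NR2B while detecting it with NR2A, creating exactly the pattern you are seeking. It isn't known whether this extends to developing forebrain, so check before choosing.

Probe every precipitate at every age with the α2 N-terminal antibody C5105, reading near 150 kDa against control IgG. HPA008621, against the small δ1 chain, offers confirmation.

Where the antibodies differ, adjust loading until the N-terminal bands are equal and unsaturated, then probe with SAB2107922 and anti-δ1. Should the SAB2107922 bands level out, load more or switch to C5105. Should the difference survive with δ1 visible, go by the N-terminal and δ1 results. If there is no δ1, verify the N-terminal band before counting it.

Plot the time course from the N-terminal data, and choose a recording age for selectivity only if those data show it.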